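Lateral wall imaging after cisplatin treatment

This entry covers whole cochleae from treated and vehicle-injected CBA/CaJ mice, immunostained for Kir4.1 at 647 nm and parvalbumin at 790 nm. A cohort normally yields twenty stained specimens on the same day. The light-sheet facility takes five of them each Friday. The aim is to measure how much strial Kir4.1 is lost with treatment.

Five specimens each Friday means that the last wait three weeks longer than the first. Beyond one to two weeks in dibenzyl ether (DBE), nonspecific strial fluorescence at 647 and particularly 790 nm can overwhelm staining and conceal Kir4.1 loss. Dye survival is therefore no guide to shelf life.

1. Leave tubes off the rocker, because agitation can tear the organ of Corti.
2. Trim, embed in 1% low-melt agarose, and remove water with hourly steps of 20, 40, 60, 80 and 100% ethanol, followed by fresh 100% overnight.
3. Clear at least overnight in ethyl cinnamate and keep dark at room temperature, since background stays steady there for several weeks. Verify Kir4.1 visibility first, as more pigment remains.
4. If DBE is necessary, start only that Friday's five, about three days ahead, so that exposure stays under a week. Refrigerate the remainder dark in PBS with azide, although this hold is unvalidated.
5. Chart strial intensity in matched no-primary controls by channel and storage day. The time limits are approximate, and any climb sets ours.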